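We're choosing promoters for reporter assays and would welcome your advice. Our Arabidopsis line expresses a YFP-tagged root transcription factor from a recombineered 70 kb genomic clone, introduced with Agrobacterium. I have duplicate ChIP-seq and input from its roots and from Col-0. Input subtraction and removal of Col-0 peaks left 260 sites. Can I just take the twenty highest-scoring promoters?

Hold back everything in the clone's 70 kb source region before ranking. Added copies map there and probably amplify the background that survives subtraction. Col-0 cannot reproduce this, whereas both duplicates will, so you could waste reporters on the factor's neighbors.

Place the clone by its end sequences or by the raised input coverage relative to Col-0. Count its peaks against 260 × 70 kb / mappable genome size, roughly 0.15, and against 70 kb windows on either side.

Build a motif from the peaks elsewhere. Bring back a withheld site only with separate evidence, such as a clear summit over a strong match that is rare among random, equally wide windows in the region. The factor's own promoter gets no exemption.

Once the crowding is gone and you have confirmed that the rejected sites are motif-poor, rank your promoters. Report the region and what you removed and restored.

This advice has had little testing and may cost real sites. If the region's peak density and motif frequency look normal, flagging it may do.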